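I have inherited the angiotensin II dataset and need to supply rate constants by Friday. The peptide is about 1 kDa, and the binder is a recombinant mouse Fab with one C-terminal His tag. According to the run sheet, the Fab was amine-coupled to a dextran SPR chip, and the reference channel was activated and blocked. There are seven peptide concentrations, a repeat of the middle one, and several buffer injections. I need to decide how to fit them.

With a Fab fifty times heavier than its antigen, I should ask whether any Fab could leave during injection. That worry applies to capture through a single His tag, where antigen binding seems able to release extra Fab and antigen-free blanks miss it. If I had that surface and saw sagging curves, I would cut association before the downturn and fit dissociation separately to a floating baseline.

But this Fab was amine-coupled. Covalent bonds hold it to the dextran, and its tag plays no part in the attachment. That route of loss is closed, so I will do the standard analysis.

I will subtract the reference channel, subtract the buffer injections, and fit the complete curves globally to a 1:1 model with shared ka, kd and Rmax. KD follows as kd/ka. I will then inspect the residuals and overlay the repeated concentration to make sure the surface stayed active. My summary will identify the format as Fab and the attachment as amine coupling.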